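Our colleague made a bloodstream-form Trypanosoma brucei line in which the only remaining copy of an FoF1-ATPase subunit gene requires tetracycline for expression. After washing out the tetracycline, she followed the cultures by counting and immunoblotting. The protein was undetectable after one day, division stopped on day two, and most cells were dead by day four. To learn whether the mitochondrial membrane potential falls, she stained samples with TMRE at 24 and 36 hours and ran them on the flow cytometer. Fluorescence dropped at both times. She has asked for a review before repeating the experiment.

Her approach is the right one. TMRE misleads when depletion is partial and the cells keep growing, because the remaining ATPase has enough spare capacity to maintain the potential. Such lines are better screened for sensitivity to carboxyatractyloside, which restricts the enzyme's ATP supply through the ADP/ATP carrier.

These cells, however, stop dividing on day two and then die. No reserve is hiding the defect, and a drug-sensitivity screen would be uninterpretable because even the drug-free wells would fail to grow. She should repeat the direct measurement as follows.

1. Split one washed culture into flasks with and without tetracycline, and keep both at densities that allow exponential growth.
2. Sample at the start and at 12, 24, 36 and 48 hours. Count the cells and save material for immunoblots each time.
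3. Stain equal cell densities in warm medium, using the same nonquenching TMRE concentration and incubation time throughout.
4. Treat a parallel sample with the uncoupler FCCP to establish the signal from depolarized cells.
5. Acquire all samples at fixed settings. Exclude debris and dead cells, using a viability dye that can be distinguished from TMRE.
6. Calculate the relative signal from median fluorescence as (depleted − FCCP)/(tetracycline control − FCCP), and repeat with independent cultures.
7. Check for loss of FoF1 monomers and dimers on blue native immunoblots from an early sample.

Timing matters most. Dying cells lose their potential for many reasons, so the persuasive observation is a decline in intact cells that follows loss of the protein and precedes death. Her early sampling is well suited to showing that. If the repeats agree, she can report that losing this subunit depolarizes the mitochondrion, with no need for an inhibitor titration.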